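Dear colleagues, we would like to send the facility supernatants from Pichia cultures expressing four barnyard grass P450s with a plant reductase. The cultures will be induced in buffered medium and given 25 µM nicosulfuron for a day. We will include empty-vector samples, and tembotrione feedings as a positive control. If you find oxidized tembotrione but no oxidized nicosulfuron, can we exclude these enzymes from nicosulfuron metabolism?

Thank you for the details. Your design adds a compound outside a cell and infers what an enzyme inside can do with it. The readout combines delivery with catalysis, and because delivery differs between molecules, a control compound can succeed while the test compound never reaches the enzyme.

Tembotrione product would thus establish only that your cultures can process tembotrione. In the usual yeast expression system, nicosulfuron can give no detectable product in cells whose microsomes clearly hydroxylate it, with poor uptake the likely reason. We can only suspect the same of Pichia, but if it holds, you could exclude the very enzyme you are seeking.

Please start the nicosulfuron work with microsomes. Use 250 µg of protein per 100 µL, 200 µM herbicide and 1 mM NADPH at 28 °C for 20 minutes, extending to 120 for weak activity. Include empty-vector and no-NADPH reactions, and arrange prompt injection, since an acid stop hydrolyzes sulfonylureas.

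Also express maize CYP81A9, a known nicosulfuron hydroxylase, and test it on that herbicide in both formats. Product from its microsomes but not its cultures would show that Pichia shares the problem. Rely on negatives only from a format in which this control works.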